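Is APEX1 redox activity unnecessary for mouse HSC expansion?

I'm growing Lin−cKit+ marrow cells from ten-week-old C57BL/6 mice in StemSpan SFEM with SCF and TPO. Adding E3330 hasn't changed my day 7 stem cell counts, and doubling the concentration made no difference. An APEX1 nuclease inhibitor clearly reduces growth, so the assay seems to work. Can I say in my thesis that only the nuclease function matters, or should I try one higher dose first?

Best answer: Change the medium before doing either. SFEM contains albumin, and cells in it differentiate quickly and release inflammatory cytokines. These may replace the basal interferon signaling that APEX1 redox activity supports, so further escalation could leave you with the same negative result. Polyvinyl alcohol (PVA) medium keeps that background low.

1. Divide each mouse's cells four ways, into vehicle and inhibitor in SFEM and in PVA. This is the essential comparison. For PVA medium, use F-12 with 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Plate 100,000 cells/ml on fibronectin at 5% oxygen. Exchange two-thirds of the medium, including drug, every two to three days.

2. Find the lowest effective dose in PVA, starting around 5 µM E3330, and confirm with APX2009 around 2 µM. Keep your nuclease inhibitor as a control that should impair both cultures.

3. Confirm that the environments differ by measuring lineage-positive cells and secreted CCL5, IL-1β and IFN-β.

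4. Obtain absolute Lin−Sca-1+cKit+CD150+CD48− counts on days 3 and 7, since frequency can climb while numbers drop. Plan enough mice to detect roughly a halving.

5. For every mouse and medium, compute R = inhibitor count / vehicle count. Test log(R in PVA) − log(R in SFEM) against zero. Negative values mean stronger inhibition in PVA.

6. Probe compensation with 160 ng/ml IFN-γ in PVA, with and without inhibitor. Normalize each arm to its own cytokine-free control and look for a benefit confined to inhibited cells. Add EPCR+CD34− gating because interferon raises Sca-1. Any rescue may be partial.

7. Measure interferon-response genes in both media. If they fall only in PVA, measure free drug or target engagement to separate compensation from reduced exposure.

The cytokine explanation remains tentative, because albumin might bind the drug and other ingredients differ too. State your conclusion for each medium, and transplant before claiming anything about function.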